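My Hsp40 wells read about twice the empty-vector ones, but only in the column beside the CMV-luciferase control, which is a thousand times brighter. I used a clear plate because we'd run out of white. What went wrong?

Almost certainly light from the CMV wells leaked through the clear plastic. At a thousandfold difference, just 0.1% crosstalk doubles a neighbour's reading.

1. To confirm it, read lysis buffer plus substrate beside a CMV well and several columns away. Signal that fades with distance is crosstalk.
2. If you have lysate left, reread Hsp40 and empty vector on a plate without CMV. If they match, the increase was an artefact.
3. Repeat in solid white plates, or black if you can spare some signal. Dilute the CMV lysate 1:100 and leave an empty column beside it, since even white plates leak slightly.

If you're stuck with clear, give CMV its own plate. For this run, exclude the adjacent column and compare only the distant wells.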